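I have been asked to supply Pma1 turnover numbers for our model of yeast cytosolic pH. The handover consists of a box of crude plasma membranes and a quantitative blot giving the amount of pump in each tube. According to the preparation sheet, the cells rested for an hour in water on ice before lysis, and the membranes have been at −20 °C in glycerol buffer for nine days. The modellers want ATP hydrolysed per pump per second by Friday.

Ordinarily I would divide the vanadate-sensitive rate by the amount of Pma1, but here that rate may contain almost no Pma1 activity. Starvation leaves about a fifth, and frozen storage leaves perhaps half of that, glycerol notwithstanding. The blot counts inactive pumps too. I could be dividing oligomycin-sensitive background by an unrelated amount of protein.

So I need new cells, taken directly from glucose, with membranes prepared and assayed in one day. I will save separate portions for protein measurement and a new blot.

After confirming that the strain has no oligomycin-resistant transporter, I will measure untreated, 400 µM vanadate and 40 µM oligomycin wells. The drop with vanadate minus the drop with oligomycin gives Pma1 activity in nmol/min/mg. Dividing by nmol Pma1 per mg, then by 60, gives turnover per second, which I will report with the assay pH.

My loss estimates may not transfer to our strain, so I will include one boxed sample. If its corrected rate is lost in the scatter, I will label it undetectable.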